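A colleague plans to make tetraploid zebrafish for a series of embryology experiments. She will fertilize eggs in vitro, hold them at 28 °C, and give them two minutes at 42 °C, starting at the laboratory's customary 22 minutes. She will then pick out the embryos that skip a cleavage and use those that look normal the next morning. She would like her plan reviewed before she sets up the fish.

Taking the customary time treats the zygote as evenly sensitive to heat, and it isn't. Among embryos that stall and then cleave normally, more look normal at one day when the shock begins at 18 minutes, around the end of pronuclear fusion, than a little before or after. That has yet to be shown to raise output per egg, because fewer embryos may qualify for picking. She should split several clutches between 18 and 22 minutes and divide normal tetraploids by eggs treated. She should move to 18 only if it gives more.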